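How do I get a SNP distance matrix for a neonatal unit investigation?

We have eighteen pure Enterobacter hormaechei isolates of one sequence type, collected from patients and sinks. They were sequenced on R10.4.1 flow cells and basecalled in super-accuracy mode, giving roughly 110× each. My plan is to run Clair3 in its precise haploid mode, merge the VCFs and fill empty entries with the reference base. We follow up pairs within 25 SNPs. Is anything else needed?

The most important addition is a second source of candidate sites. Clair3 sometimes labels a real SNP heterozygous despite good depth, quality and allele frequency, and `--haploid_precise` then discards it. If that happens in some carriers, filling gaps with the reference invents differences. If it happens in all carriers, the site vanishes and distances can shrink, however carefully you recheck Clair3's output.

1. Map to a close, complete reference. Your depth meets the target of 100×.
2. Run Clair3 with the model matching your basecalling and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`.
3. Independently call the same BAM files with PACU or BCFtools.
4. Filter the sets separately. Start near 0.8 for allele frequency and choose quality cutoffs from each caller's score distribution. The Illumina habit of 0.9 and quality 30 is too strict.
5. Pool sites across both callers and all eighteen isolates, then count bases at every site in every isolate. Assign an allele only with a clear majority on both strands, and otherwise write N.
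6. Where the callers disagree, rerun Clair3 without the haploid flag. Restore a heterozygous call only if the second caller and read counts support it. Accepting them all adds far more false SNPs than it recovers real ones.
7. Keep repeats with unique mapping and normal depth, since a blanket mask loses SNPs that long reads resolve.
8. Use Gubbins if recombination is relevant, and compare what it removes from each call set.

Compare the callers' actual sites and alleles, build a tree from each, and report conflicting branches as unresolved. Cross-check pairs near 25 SNPs using polished assemblies. Neither mapping nor assembly always wins, so validate both against Illumina on a few of your isolates.

The evidence for the dropped calls is limited to a few Enterobacterales and one Clair3 version, and the pooling and rescue steps have not been benchmarked. Your Illumina check also helps expose basecalling errors shared by both callers.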